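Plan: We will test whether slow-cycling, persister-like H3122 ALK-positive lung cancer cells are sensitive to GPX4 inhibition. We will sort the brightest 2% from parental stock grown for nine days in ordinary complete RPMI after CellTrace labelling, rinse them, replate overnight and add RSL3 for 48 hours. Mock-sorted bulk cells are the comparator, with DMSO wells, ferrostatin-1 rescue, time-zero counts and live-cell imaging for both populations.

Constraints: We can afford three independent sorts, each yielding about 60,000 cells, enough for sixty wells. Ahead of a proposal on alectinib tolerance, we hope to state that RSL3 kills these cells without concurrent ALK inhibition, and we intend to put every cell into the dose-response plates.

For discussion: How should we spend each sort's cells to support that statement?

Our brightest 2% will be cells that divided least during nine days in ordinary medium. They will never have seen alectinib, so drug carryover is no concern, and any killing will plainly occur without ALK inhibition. Does anything else in the statement need cells of its own? Had we selected them with alectinib, some drug might outlast a rinse and a night in fresh medium, and we would have to show that ALK was active again. Ours are selected by dye retention alone. Whether they also tolerate alectinib is a question for the proposal, and our statement does not depend on the answer.

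We should therefore put every cell into the dose-response plates as planned. At 1,000 cells per well, each sort gives six wells for time-zero counts and fifty-four for DMSO and eight RSL3 concentrations, in triplicate with and without ferrostatin-1. We will mirror this with mock-sorted bulk cells at the same density and treat the three sorts as our replicates. If live counts fall below their starting values, imaging shows death and ferrostatin-1 prevents it, we can state that RSL3 kills these slow-cycling cells without concurrent ALK inhibition.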